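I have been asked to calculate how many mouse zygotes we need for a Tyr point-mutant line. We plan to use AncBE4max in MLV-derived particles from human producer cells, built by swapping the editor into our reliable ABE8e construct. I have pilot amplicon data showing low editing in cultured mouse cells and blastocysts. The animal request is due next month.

Dividing founders needed by our pilot success rate could commit animals to compensating for underloaded particles. Native Gag codons can throttle the whole fusion, even in a backbone adequate for fast ABE8e. If ours are native, I will recode just that segment for the human producers, preserving its amino acids. Then I will compare parallel batches for editor-to-p30 ratio and equal-dose editing. Cargo might double, yet embryo editing could remain low. My animal numbers should come from a small embryo pilot with whichever formulation performs better.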